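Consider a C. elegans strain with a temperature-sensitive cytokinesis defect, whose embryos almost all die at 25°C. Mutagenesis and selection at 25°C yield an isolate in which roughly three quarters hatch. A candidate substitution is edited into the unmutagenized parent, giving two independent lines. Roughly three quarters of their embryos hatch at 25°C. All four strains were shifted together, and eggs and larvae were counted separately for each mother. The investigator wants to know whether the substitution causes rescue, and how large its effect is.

A hasty calculation that pooled all embryos as independent observations would overstate the precision of the rescue. Siblings share a mother and a plate, so the analysis should follow how the counts arise.

1. An embryo hatches only if cytokinesis works well enough. For a mother that lays n embryos, of which h hatch, v = h/n estimates the chance that her offspring survive.

2. Average v over the m mothers of each strain. The standard error is s/√m, where s is the standard deviation among mothers. Call the means P for the parent, I for the isolate and R for a recreated line.

3. The isolate carries the substitution plus other induced variants, so I − P measures their combined effect. A recreated line carries only the substitution on the parental background, so R − P measures its effect alone.

4. Check whether the survival threshold could be hiding that effect. This happens when an isolate needs helper variants: without them, function improves too little for hatching, and R stays near zero. Slightly cooler assays are then needed to reveal rescue. Here R and I are both about 0.75 at the screening temperature. Nothing is hidden, and the 25°C counts can establish causality without a temperature series.

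5. Calculate R − P for each edited line. Its standard error is the square root of the sum of the two squared standard errors. Multiply this by the appropriate Welch t value to obtain the margin of a 95% confidence interval. Treat I − R likewise to show how closely the strains agree.

6. Compare the independent lines. Their agreement makes an accidental editing change an unlikely explanation. Where possible, also watch early divisions to confirm that cytokinesis recovers.

The substitution is sufficient for rescue at 25°C, raising viability from almost zero to about the isolate's level.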